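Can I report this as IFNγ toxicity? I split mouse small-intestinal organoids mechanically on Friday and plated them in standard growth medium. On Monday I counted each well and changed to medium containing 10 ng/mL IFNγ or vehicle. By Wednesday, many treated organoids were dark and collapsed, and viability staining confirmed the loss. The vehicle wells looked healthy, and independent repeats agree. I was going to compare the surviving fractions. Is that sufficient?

Yes, that comparison is appropriate. The time to doubt this reading is when IFNγ reaches fragments within minutes of mechanical splitting. Fresh injury then makes even 0.25 ng/mL reduce establishment, and vehicle wells cannot account for the interaction. At that low dose, the effect is gone after 90 minutes of recovery.

Your cultures grew from Friday to Monday before they met the cytokine, so you treated established organoids. You have no reason to repeat the work with an extra recovery period. Higher doses can be toxic to recovered tissue, and loss at 10 ng/mL is plausible.

For each well, divide Wednesday's viable count by Monday's count. Average the replicate wells within each experiment, and compare IFNγ with vehicle using independent experiments as your paired replicates. Show the difference with its confidence interval.

Report that 48 hours of 10 ng/mL IFNγ, beginning three days after passage, reduced the survival of established organoids. Keep the conclusion to that concentration and duration, since lower doses may behave differently.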